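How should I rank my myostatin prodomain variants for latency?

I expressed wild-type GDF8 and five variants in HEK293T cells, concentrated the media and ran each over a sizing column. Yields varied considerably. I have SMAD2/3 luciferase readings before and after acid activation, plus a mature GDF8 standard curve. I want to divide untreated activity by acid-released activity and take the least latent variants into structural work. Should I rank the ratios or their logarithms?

Both give the same order, but fix the denominator first. Acid may also activate host proteins, possibly latent TGFβ, making poorly expressed variants look too latent. Untreated controls and titrations can miss this.

Reassay with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist. Convert readings to concentrations, subtract the blocked value from the unblocked, and correct for dilution. Build your ratios from those differences. The resistant signal should resemble acid-treated, identically purified empty-vector medium. Before choosing variants, confirm activation without acid on reporter cells expressing TLL2, a protease that activates GDF8.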